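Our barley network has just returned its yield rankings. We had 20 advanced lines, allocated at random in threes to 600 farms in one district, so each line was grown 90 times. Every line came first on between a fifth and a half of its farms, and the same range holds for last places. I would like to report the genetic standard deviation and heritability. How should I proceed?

The usual approach estimates line means from the ranks and passes them to a weighted mixed model, and its flaw is that lines which nearly always win or lose get almost no weight. That understates genetic standard deviation (SD) when it is around twice the residual SD or more and farms are few. Your lines all win and lose often, however, so none will be weighted away, and 90 farms each is ample. Go ahead as usual.

1. Fit a Thurstonian model with normal errors, setting residual variance to one and a reference line to zero.
2. Invert the observed information matrix to get covariances of the means m. Find quasi-variances q by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².
3. Fit m = intercept + random line effect + error by REML with weights 1/q. The square root of the line variance is your genetic SD, in residual SD units.
4. Compute Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise line differences.

Report both without adjustment, treating any heritability below about 0.25 as uncertain and possibly overstated.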